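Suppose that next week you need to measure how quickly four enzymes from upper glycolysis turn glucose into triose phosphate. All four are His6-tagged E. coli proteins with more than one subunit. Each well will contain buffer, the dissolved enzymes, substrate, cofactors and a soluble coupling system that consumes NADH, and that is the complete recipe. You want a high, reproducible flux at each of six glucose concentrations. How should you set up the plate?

Tagged multimeric enzymes may remind you of a case where the order of pipetting matters. When such proteins cross-link semiconductor nanoparticles into clusters, adding them in pathway order gives more flux than premixing, and adding them backwards gives less. Results differ between labs, so someone building those clusters would add the enzymes about 10 minutes apart and check the gain against a premix.

Now read our recipe again. It contains no particles and no scaffold. These enzymes stay free in solution, so there is no cluster to arrange and no surface to compete for. Once the well is mixed, an enzyme that went in first has the same surroundings as one that went in last. An ordinary master mix is right, and it also cuts down pipetting differences between wells.

First, calculate how much of each enzyme you need for all the wells, allowing about a tenth extra for pipetting losses.

Second, combine the four enzymes in cold assay buffer in any convenient order, and mix gently.

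Third, add the cofactors and the coupling system. Use enough coupling enzyme that doubling it leaves the measured rate unchanged.

Fourth, dispense equal volumes into the plate, including wells that will receive no glucose, and let everything reach the assay temperature.

Fifth, start the reactions with your six glucose concentrations and follow the absorbance at 340 nm.

Sixth, take the slope of the straight portion after any initial lag, subtract the slope of the glucose-free blank, and convert it to a rate using the extinction coefficient of NADH and your path length.

Finally, repeat with independently prepared mixes, so that you know how much your rates vary. For this plate, put all four enzymes in one tube and premix them.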